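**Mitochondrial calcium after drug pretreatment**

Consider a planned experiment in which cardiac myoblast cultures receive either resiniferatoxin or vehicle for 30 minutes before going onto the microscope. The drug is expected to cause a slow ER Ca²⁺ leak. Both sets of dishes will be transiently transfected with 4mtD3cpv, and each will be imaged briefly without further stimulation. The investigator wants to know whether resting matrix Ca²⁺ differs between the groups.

The choice of probe follows from the comparison being made. When a small, slow leak is followed as it develops, 4mtD3cpv can stay flat while mito-R-GECO1 rises, as is known for resiniferatoxin in one cardiac line. The present experiment, however, compares resting levels in separately treated cells. A ratiometric probe is right for that purpose. Raw R-GECO1 brightness depends on expression, so a brighter dish might simply contain more sensor.

The measurement proceeds in the usual way.

1. Seed sister coverslips at equal density. About 48 hours before imaging, transfect them with 2 µg of 4mtD3cpv plasmid per well of a six-well plate.

2. Establish the resiniferatoxin dose for the cells in use, beginning in the nanomolar range. Match the solvent concentration in the controls.

3. Stagger the treatments so that every coverslip receives 30 minutes, and alternate drug and vehicle dishes through the session.

4. Record a short, stable baseline with identical buffer, temperature and optical settings throughout.

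5. Subtract background from both emission channels and divide acceptor by donor intensity for each cell. This ratio largely cancels differences in the amount of probe.

6. Average the cells on each coverslip, and compare the groups across independent preparations.

The treated cells need not have the higher value. Preincubation is a different experiment from acute addition, and in transformed H9c2 cells, 30 minutes of resiniferatoxin can lower resting matrix Ca²⁺ as read by 4mtD3cpv. The analysis should therefore allow for a change in either direction, and its conclusion should concern the state reached after treatment.

The investigator should proceed with 4mtD3cpv and report the difference in resting ratio at 30 minutes.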